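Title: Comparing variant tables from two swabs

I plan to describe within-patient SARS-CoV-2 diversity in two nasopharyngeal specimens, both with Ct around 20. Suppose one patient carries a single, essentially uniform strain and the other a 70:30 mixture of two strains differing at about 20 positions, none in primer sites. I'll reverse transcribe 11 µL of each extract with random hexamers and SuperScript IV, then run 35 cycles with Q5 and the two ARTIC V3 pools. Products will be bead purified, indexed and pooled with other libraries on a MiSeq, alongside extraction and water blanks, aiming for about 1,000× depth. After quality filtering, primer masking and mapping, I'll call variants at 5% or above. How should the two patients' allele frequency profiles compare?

The main concern is whether processing could give the uniform specimen enough intermediate-frequency alleles to resemble a mixture. At Ct 20, 11 µL should contain very roughly a hundred thousand genomes or more, so an early reverse transcription or Q5 error represents a tiny fraction of the templates. Filtered sequencing errors are generally well below 1%, whereas your threshold needs about 50 reads in 1,000. A few recurrent artefacts may pass, but they won't produce 20 sites near 30%.

Contamination would likewise have to supply at least 5% of the reads at a site. Ordinary index misassignment falls well short, and carryover heavy enough to compete with this much template would probably show in your blanks. Unequal amplification of the strains should also be minor, since their primer sites match.

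You should see clearly different profiles. The uniform specimen will have its differences from the reference near 100%, with few or no intermediate calls. The mixture will show about 20 biallelic sites near 70:30, give or take several percentage points and more in poorly covered amplicons. Plotted as non-reference frequency, mutations unique to the major strain will cluster near 70%, those unique to the minor strain near 30%, and shared mutations near 100%.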